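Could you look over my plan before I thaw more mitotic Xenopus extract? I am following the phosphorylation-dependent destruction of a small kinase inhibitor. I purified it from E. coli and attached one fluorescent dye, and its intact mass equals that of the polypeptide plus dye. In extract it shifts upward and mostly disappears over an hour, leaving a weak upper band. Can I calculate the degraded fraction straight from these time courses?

Proteins translated in reticulocyte lysate can arrive already phosphorylated, which may hasten their escape into a protected, hyperphosphorylated form. That is when a parallel portion treated with phosphatase beads is useful. Yours never met lysate, and its mass shows that it carries no phosphate, so go ahead as planned. Sum the fluorescence of all forms in each lane, divide by the time-zero sum, and subtract from one. Count the upper band as surviving protein. Include interphase and proteasome-inhibited controls, and repeat across extracts with calcium and EGTA held constant.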